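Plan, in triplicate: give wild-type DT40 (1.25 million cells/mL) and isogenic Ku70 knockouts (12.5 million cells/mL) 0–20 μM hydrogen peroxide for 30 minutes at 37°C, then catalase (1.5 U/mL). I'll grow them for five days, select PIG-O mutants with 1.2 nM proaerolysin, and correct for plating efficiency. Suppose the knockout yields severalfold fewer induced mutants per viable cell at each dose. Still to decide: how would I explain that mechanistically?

The tempting explanation is that Ku70-dependent end joining misrepairs oxidative breaks, while knockouts repair them accurately by homologous recombination or die. Before using it, look at your cell densities: the knockouts are treated at ten times the density of the wild type.

That matters because cells consume hydrogen peroxide through catalase, peroxiredoxins and glutathione peroxidases, so a micromolar bolus is a limited supply. At 20 µM, you provide 16 fmol per wild-type cell but only 1.6 fmol per knockout cell. For equal concentrations to mean equal exposure, even the dense culture would have to leave most of the peroxide intact for 30 minutes, which is very unlikely. As a rough illustration, if the half-life is 15 minutes at the lower density, it will be about 1.5 minutes at the higher one, and the concentration integrated over time will be seven to eight times smaller. Faster clearance pushes that gap towards tenfold.

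This is enough to produce your entire severalfold difference at every dose, with no contribution from Ku70. Adding catalase at 30 minutes won't equalise exposure, because the knockouts will have cleared their peroxide long before. Correcting for plating efficiency accounts for viability, but cannot correct for damage that was never delivered.

As planned, then, the result would not support a repair mechanism, and a lower effective dose would be the first explanation to give. Treat both lines at 1.25 million cells/mL in the same medium, using ten times the volume if you need more knockout cells, and check that peroxide disappears at similar rates. Wild type treated at 12.5 million/mL would show how much density alone contributes. If the density is just a typo, or the deficit persists once densities match, you can reasonably propose mutagenic Ku-dependent end joining and test it by restoring Ku70.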